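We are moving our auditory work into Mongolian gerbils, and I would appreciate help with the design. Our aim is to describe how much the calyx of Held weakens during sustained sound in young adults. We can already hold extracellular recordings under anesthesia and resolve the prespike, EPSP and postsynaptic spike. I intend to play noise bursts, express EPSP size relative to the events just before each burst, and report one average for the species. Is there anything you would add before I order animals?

Begin with a pilot that measures each cell's firing in silence together with its depression. Your reference events come from a synapse that is already working. If it fires quickly, much of its depression may have happened before the noise starts, and your average could suggest that gerbil synapses hardly depress.

A simple depletion model shows why:

sound/baseline strength ≈ (1 + fτ × spontaneous rate) / (1 + fτ × driven rate).

Here f is the fraction used per spike and τ is the recovery time constant. As the two rates converge, the ratio approaches one. In mice, young C57BL/6J adults lose about a third of their strength during sound, while the faster-firing 129S2 × C57BL/6J hybrids lose very little. That evidence is limited, prior depression is an inferred explanation, and the numbers need checking in gerbils.

1. Fix the age range and anesthetic, and verify hearing with auditory brainstem responses.
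2. Record enough silence from every neuron to obtain a stable spontaneous rate. Search with sound so that you do not overlook quiet cells.
3. Start with 400 ms broadband bursts at 80 dB SPL in 4 s sweeps. Confirm that firing stays well above the resting rate.
4. Quantify each EPSP by its steepest rise, since the spike obscures its peak. Divide the average over the last 50 ms by the pre-sound average.
5. Plot that ratio against spontaneous rate. Summarize cells below and above 20 Hz separately, treating this boundary as provisional in your species.
6. Base your animal order on the yield of quiet cells. If they are scarce, pilot another stock or anesthetic first.

Report the relationship and the distribution of spontaneous rates along with any average. If only busy cells are available, flat responses show that sound adds little depression under your conditions, while leaving open how much a rested synapse would depress.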